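An enzyme that turns a leaf to mush within hours at pH 3.8 can barely yellow it at pH 7.4. These wall-degrading enzymes differ in their preferred acidity, so a contest held in one buffer can put a capable one last.

I also read about tagging accessible DNA with an enzyme. The temperature that suits unfixed nuclei gives weaker promoter signal in fixed ones than a hotter reaction does. Heating unfixed nuclei makes things worse, possibly because they lack protective crosslinks.

In each, an inherited setting can sit far from what a candidate needs.

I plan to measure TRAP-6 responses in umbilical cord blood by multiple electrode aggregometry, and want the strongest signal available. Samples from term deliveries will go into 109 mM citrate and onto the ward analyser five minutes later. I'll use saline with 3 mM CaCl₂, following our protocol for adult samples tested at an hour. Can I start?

I'm keeping a recipe while changing the state of its material, which can leave it well off its best. Fresh and rested blood are my two kinds of nuclei, and the diluent is my buffer. I could lose signal and attribute the whole shortfall to newborn platelets.

The analogies don't give the direction. That comes from healthy adults, in whom calcium helps rested citrated blood, but its TRAP response is about 30% depressed at five minutes. Plain saline is already giving its full response, apparently the larger one. With the cause unknown, I can only suspect this in cord blood. First I'll split several samples between 154 mM NaCl with and without calcium, at five and 30 minutes. If saline leads at five, I'll use it on the ward.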